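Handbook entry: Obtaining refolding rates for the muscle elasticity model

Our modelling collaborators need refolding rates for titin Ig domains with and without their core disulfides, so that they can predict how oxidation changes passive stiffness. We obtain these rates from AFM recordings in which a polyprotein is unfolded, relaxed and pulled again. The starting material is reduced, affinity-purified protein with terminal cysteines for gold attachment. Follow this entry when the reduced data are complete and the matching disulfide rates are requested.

1. Exchange into buffer without reductants or EDTA, because these oppose oxidation and bind copper, respectively.
2. **Incubate overnight with both 1 mM CuCl₂ and 0.3% hydrogen peroxide.** This step matters most. Buried pairs can resist days of plain peroxide, and rates from that mostly reduced material would make the model understate the effect of oxidation.
3. Test cold and room-temperature aliquots, because reluctant domains may need warming. Our conditions are only a starting point for untried constructs.
4. Apply 20 mM TCEP on ice for 30–60 minutes. The exposed ends regain their thiols for gold binding, while well-buried bonds are protected.
5. Remove the reagents by size exclusion, and inspect aggregation and intact mass, since copper with peroxide can damage protein.
6. Calculate conversion as shortened unfolding steps over total unfolding steps, alongside an untreated control. Pull until reduced domains also open, or the fraction will be inflated. Exclude delayed steps near 4 or 17 nm, which arise when a third cysteine rearranges the bond.
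7. Fit the disulfide refolding rate from shortened steps only, because some reduced domains may remain.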